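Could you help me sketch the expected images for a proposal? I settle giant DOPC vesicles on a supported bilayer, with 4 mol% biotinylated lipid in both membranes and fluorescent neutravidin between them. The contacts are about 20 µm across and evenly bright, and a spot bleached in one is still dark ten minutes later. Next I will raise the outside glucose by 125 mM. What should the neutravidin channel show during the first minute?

Draw small, closely spaced dark holes near the edge, around a largely intact centre.

Your bleached spot might suggest that bonds must break where they stand, leaving uniform fluorescence. However, bleaching tests only thermal motion. Water leaving the vesicle opens blisters that stretch the bonds, driving them toward close contact far harder than diffusion does. Even your crowded layer should slide aside intact.

Your shock is ample, since 100–150 mM can fracture up to about half the patch. Crowding slows solute and water movement in the gap, keeping blisters small and peripheral, but each still loses essentially all linker signal.

Omit bright rims, and enlarge the patch by roughly the blister area. Background brightness scales as initial area divided by remaining adhered area, so it may barely change.

Evidence for bond conservation is limited, so image lipid and neutravidin separately from the first seconds. Match holes to membrane domes, then sum background-subtracted neutravidin intensity over the adhered area. A steady total supports displacement, while loss beyond photobleaching suggests breakage.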